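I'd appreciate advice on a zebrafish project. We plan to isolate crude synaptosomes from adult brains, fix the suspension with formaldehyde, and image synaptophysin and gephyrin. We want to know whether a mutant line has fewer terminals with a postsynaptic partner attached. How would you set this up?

Guard against clumps, which mimic partners. By visual inspection alone, even mild, quenched formaldehyde clumps crude mouse synaptosomes, while ethylene glycol bis(succinimidyl succinate), or EGS, doesn't. Fish may differ, so compare both against unfixed material.

Start with 2–2.5 mM EGS in PBS for 10 minutes, a glycine quench, and positively charged coverslips. Limit pelleting and waiting, because unfixed particles aggregate too. Neither that comparison nor dilution excludes those aggregates, so combine differently dyed portions before processing. If particles carry both dyes, reduce handling and retest before comparing genotypes.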